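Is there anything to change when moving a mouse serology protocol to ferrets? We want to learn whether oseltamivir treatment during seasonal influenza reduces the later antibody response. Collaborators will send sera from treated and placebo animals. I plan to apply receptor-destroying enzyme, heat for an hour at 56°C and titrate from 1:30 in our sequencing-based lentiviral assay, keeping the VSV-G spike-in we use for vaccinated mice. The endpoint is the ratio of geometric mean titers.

The spike-in may have to change, and one plate will tell you. As far as has been reported, sera from protein-vaccinated mice inhibit neither VSV-G lentivirus nor lentivirus carrying the retroviral envelope RdPro, whereas sera from influenza-infected ferrets inhibit the VSV-G version only. Your experience with mice therefore does not validate this assay.

Your analysis treats the spike-in as constant. When serum suppresses it, the test virus seems to survive better and the titer comes out low. Having a placebo arm will not necessarily cancel the error, because the suppression need not be equal between animals or at the dilutions where their titers fall.

Here is what I would do.

1. Use RdPro for the pilot if you have it. It works as a standard, even though its edge over VSV-G is not settled. If you have only your mouse-assay stock, try that before investing in RdPro.
2. Take two or three ferret sera, including one from each arm, and put them through your entire preparation. Whether heat and enzyme remove, preserve or cause the inhibition is an open question, so untreated serum is no substitute.
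3. Set up duplicate dilution series from 1:30 against the control virus by itself, plus wells with no serum.
4. Plot unnormalized infectivity against dilution. It should track the no-serum wells across the whole range, including 1:30. Everything else depends on this result.
5. If the curve bends downward with more serum, rerun it with the other envelope. If both bend, see whether the cells are still viable, and do not normalize to either virus.
6. For the main run, add enough of the passing control to make up around 1% of recovered viral DNA in the no-serum wells.

Repeat the pilot if a later shipment comes from another colony or is processed differently. For this shipment, compare the arms using the envelope that stays flat with both treated and placebo sera.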